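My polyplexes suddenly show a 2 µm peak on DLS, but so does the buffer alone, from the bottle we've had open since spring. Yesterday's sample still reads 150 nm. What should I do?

Replace the buffer. A peak that appears without polyplexes most likely comes from microbial growth, dust or precipitate in that old bottle, and yesterday's 150 nm reading suggests the instrument and formulation are fine.

1. Make fresh buffer with nuclease-free water, pass it through a 0.22 µm filter and discard the first millilitre.
2. Measure it in a new cuvette rinsed with that buffer. A clean blank gives a very low count rate and no reproducible peak. Compare counts at the same attenuator setting, because the software can fit meaningless sizes to noise.
3. If the blank still scatters strongly, tap out any bubbles, let it reach temperature and try filtered water with different tips and cuvettes. If water fails too, run a size standard and have the cell holder checked.
4. Once the blank is clean, make a small fresh batch of polyplexes. If only these show the peak, suspect real aggregation and check buffer pH, salt and any stocks diluted from the old bottle.

Don't rescue the old buffer by filtering, since nucleases and endotoxin pass through, and keep today's polyplexes off cells. Avoid filtering the polyplexes themselves, as you can lose much of the dose. Storing the new buffer in small sterile aliquots should prevent a repeat.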